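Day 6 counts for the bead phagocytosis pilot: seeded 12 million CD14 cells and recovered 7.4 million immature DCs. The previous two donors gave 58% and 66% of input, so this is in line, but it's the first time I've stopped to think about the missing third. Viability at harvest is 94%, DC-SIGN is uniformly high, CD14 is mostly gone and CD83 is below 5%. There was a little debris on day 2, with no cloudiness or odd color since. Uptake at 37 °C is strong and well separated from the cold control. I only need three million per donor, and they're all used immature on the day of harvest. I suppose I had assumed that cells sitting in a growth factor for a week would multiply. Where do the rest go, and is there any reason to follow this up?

Nothing is wrong, and there's no reason to follow it up. Your recovery is 62%, which is good for monocyte-derived DCs and matches your other donors.

Human monocytes essentially don't divide in GM-CSF and IL-4. The cytokines support survival and differentiation, so your input is the ceiling. Some cells die in the first day or two, which fits your day 2 debris, and their neighbors eat the remains, which is why harvest viability can still be 94%. Others stay on the plastic or are lost in washes.

The phenotype and uptake are what you want from immature DCs, and you have more than twice the cells you need, so carry on with the pilot. If you'd like to save cytokines, seeding 7 million at the same density should give about 4 million, and you can freeze the spare monocytes for repeats.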